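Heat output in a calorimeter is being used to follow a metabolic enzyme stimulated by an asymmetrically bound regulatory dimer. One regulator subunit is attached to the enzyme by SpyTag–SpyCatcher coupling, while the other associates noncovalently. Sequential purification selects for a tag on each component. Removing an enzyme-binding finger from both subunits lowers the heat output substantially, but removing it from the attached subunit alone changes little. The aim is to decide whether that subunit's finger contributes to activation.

Begin with what the instrument sums. Baseline-corrected power is P = ΔH × V × v, where ΔH is reaction enthalpy, V is cell volume and v is reaction rate per volume. With saturating substrate,

v = k₁[intact complex] + k₂[stripped conjugate] + k₃[conjugate bound to free dimer].

Reading power as a measure of k₁ requires the last two concentrations to be negligible. Purification ensures that only at capture. Coupling secures one subunit, while the other may depend on finger contacts that stabilise the whole assembly, even outside the dimer interface. Once released, these unmutated subunits form wild-type dimers. The third term may then replace the first, leaving the heat almost unchanged.

It follows that composition needs its own measurement. Analyse wild type, both single deletions and the double deletion by size exclusion with multiangle light scattering, using the calorimeter's buffer and temperature. Accept normal power as evidence of dispensability only for a single species of the correct mass. Otherwise, report a mixture rate.

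The third term is inferred, and its size is unknown. Probe it by adding increasing wild-type dimer to the double deletion.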